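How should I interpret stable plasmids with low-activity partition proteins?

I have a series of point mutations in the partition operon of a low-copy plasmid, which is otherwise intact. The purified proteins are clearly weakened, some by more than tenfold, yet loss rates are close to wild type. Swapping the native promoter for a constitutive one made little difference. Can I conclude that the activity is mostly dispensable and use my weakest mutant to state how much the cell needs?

**Best answer**

Neither conclusion follows yet. Both of your constructs make the proteins right beside the centromere, an arrangement that can hide large defects. Your promoter swap left that unchanged.

Try delivering the operon from a second plasmid. With mini-F, alleles that look almost normal at home can be lost hundreds of times faster than wild type this way. Nobody has settled whether local loading or protein dosage explains it, and support is limited to a handful of alleles in that system, so check yours side by side.

Start by removing both partition genes and any killing module from your test plasmid, keeping its centromere. Put each version of the entire operon on a compatible low-copy vector. In E. coli, a reasonable starting point is pSC101 with a lac promoter, a host without Lac repressor, and minimal glycerol medium.

Before touching the mutants, compare wild type with empty vector and adjust expression until wild type stabilizes completely. Resist aiming for native protein levels, which can leave you with a narrower window.

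Then passage everything, selecting just the supply vector. Score the fraction F that still has the test plasmid and compute L = 1 − (Fₙ/F₀)^(1/n) over n generations. Plate early for the fast losers. Give L(mutant)/L(wild type) next to the partition-free ceiling, and graph loss against wild-type activity over mutant activity.

To pin the loss on your chosen activity, you need similar protein levels and copy numbers, plus normal DNA binding, partner binding and self-association. If you can label the plasmid, look for fewer, brighter spots at unchanged copy number, which signal clustering.

Keep your native-locus data in the paper, since they describe natural tolerance. The new numbers give a sensitized ranking and say nothing about autoregulation or natural loss rates. Neither set gives you a minimum requirement, because deficits inside cells may differ from those in your tube.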